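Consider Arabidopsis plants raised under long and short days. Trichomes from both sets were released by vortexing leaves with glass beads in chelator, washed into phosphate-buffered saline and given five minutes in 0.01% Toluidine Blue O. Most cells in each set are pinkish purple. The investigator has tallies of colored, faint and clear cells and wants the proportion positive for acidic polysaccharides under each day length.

The usual calculation divides colored cells by all cells after a brief stain. Its flaw is that it counts any wall the dye has yet to penetrate as negative. Whether that matters follows from how a cell acquires color.

First, a wall must contain acidic groups that bind the dye. Second, the dye must reach them before scoring. Roughly, then, the observed positive fraction equals the fraction able to stain multiplied by the share of those cells that the dye has reached.

For trichomes freed by gentle stirring, that share is small at five minutes, so they should get about an hour. Intact walls probably slow entry, although this explanation is unproven.

These trichomes, however, were all vortexed with beads, and such cells mostly color within five minutes. The second factor is therefore already high, and the ordinary calculation applies:

Positive fraction = pinkish purple cells / (pinkish purple + faint + clear cells).

Calculate this for each day length from the existing tallies, listing faint and clear cells separately. The result describes how many cells stain, without measuring pectin per wall.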